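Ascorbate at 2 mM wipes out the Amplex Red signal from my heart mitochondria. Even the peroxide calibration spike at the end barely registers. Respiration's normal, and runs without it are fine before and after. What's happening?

Ascorbate is almost certainly interfering with the detection chemistry. Horseradish peroxidase (HRP) uses peroxide to oxidise Amplex Red to a radical that goes on to form fluorescent resorufin. Ascorbate reduces that radical back and also competes as an HRP substrate, so the peroxide gets consumed with little fluorescence to show for it. The failed spike is the giveaway, while normal respiration and good runs either side clear your mitochondria and reagents. Those traces can't tell you about peroxide production, and rescaling won't recover them.

To confirm it, set up buffer, Amplex Red and HRP without mitochondria, and add your usual peroxide spike with 0, 0.02, 0.2 and 2 mM ascorbate. Then add a little resorufin to each. If the peroxide response disappears but resorufin still fluoresces, ascorbate is blocking dye formation. If resorufin fades too, the product is also being reduced or the pH has dropped, so check that your stock is neutralised.

The fix depends on why the ascorbate is there. If it's feeding complex IV with TMPD, finish your peroxide measurements and calibration before adding either, and use only the oxygen data afterwards. If it's the treatment, preincubate the mitochondria, then pellet, wash and assay them without it, alongside identically washed controls. Ascorbate oxidase can clear any carryover without making peroxide, though it consumes oxygen, so reoxygenate before measuring. I wouldn't rely on extra HRP or a lower dose, since even tens of micromolar ascorbate can interfere. Whichever route you take, check that a spike of about 0.1 µM peroxide gives comparable steps in treated and control samples.

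If 2 mM ascorbate must be present throughout, switch to a readout that doesn't use HRP, such as peroxiredoxin 3 dimerisation on a nonreducing blot, blocking thiols with N-ethylmaleimide before lysis. That reflects matrix peroxide rather than release. Make the ascorbate fresh and consider adding 0.1 mM DTPA, because trace metals make it generate peroxide of its own.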